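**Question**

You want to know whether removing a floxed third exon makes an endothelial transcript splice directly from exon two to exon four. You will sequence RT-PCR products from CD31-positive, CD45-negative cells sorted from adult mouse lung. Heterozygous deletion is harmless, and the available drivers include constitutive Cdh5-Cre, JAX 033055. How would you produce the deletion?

**Model answer**

Choosing cells through one promoter invites the question of what else it selects. Shared markers mislead when another population contributes to the readout, as when the protein MPP8, binding the genome independently, is mistaken for the silencing complex HUSH.

This Cdh5 strain does recombine in nearly all dorsal root and nodose neurons with a Rosa26 allele, probably through passing embryonic activity, while sparing stellate neurons. A whole-animal phenotype would therefore need comparison with Tie2-Cre, which spares dorsal root ganglion neurons.

Here, however, the RNA comes from independently identified endothelial cells. Neurons may well lose the exon too, but that cannot change which junction is read in the sorted cells. Cross the floxed line to Cdh5-Cre, sort cells from heterozygotes, amplify between exons two and four, and sequence the products.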